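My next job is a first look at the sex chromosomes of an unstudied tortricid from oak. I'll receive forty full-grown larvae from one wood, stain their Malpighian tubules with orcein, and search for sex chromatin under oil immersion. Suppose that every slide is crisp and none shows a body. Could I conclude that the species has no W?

I would be arguing from an unseen structure to a missing chromosome, at a single age. Yet packaging can change during development while the DNA remains, so a carrier may look exactly like a non-carrier.

Here, WZ females with inconspicuous bodies would resemble both males and females lacking a W, and I could announce a chromosome loss that never occurred. Whether this moth behaves that way is unknown, but *Lobesia botrana* does. Its female body is clear in third instars, tiny or absent in large fifth-instar nuclei, and fragmented in adults.

My blank slides would therefore establish neither sex nor karyotype. I'll record ovaries or testes during dissection, so that I know which slides are female, and request third instars to stain too. A consistent body confined to young females would point to a W. If they are also blank, I'll need chromosome preparations from known females before claiming its loss.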